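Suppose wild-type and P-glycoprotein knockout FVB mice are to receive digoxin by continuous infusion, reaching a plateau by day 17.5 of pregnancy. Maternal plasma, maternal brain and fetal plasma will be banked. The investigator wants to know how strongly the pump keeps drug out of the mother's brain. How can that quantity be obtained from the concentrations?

Divide each dam's brain digoxin concentration by her plasma concentration, and compare that ratio between genotypes. The reasoning follows from a simple steady-state balance.

Let drug enter brain at a rate D × Cp, where D is passive clearance and Cp is unbound plasma concentration. Let it leave at (D + E) × Cb, where E is pump clearance and Cb is unbound brain concentration. At a plateau the rates are equal, so Cb/Cp = D/(D + E).

Deletion sets E to zero. Dividing the knockout ratio by the wild-type ratio then gives 1 + E/D. Binding factors shared by the genotypes cancel, allowing total concentrations to be used.

A useful probe makes this quotient large. In late-pregnant FVB mice, digoxin fails that requirement at the placenta, where deletion produces little change in the fetal-to-maternal ratio despite a functioning pump in wild types. This investigator's target, however, is maternal brain, where the quotient in these same mice is about forty. Use digoxin as planned and report the fold increase in brain-to-plasma ratio.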